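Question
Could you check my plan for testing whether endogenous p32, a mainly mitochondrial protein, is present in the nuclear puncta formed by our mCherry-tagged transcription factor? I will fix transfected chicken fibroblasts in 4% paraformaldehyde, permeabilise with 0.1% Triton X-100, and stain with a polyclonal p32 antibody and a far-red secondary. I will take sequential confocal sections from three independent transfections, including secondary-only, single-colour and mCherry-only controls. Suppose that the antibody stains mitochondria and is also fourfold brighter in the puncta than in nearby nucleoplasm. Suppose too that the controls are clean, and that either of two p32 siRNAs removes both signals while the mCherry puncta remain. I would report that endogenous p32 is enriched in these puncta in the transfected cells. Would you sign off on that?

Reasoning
The recorded number is a ratio of far-red intensity in puncta to that in nearby nucleoplasm. For it to represent p32 enrichment, the light must come from the antibody, the antibody must be bound to p32, and that p32 must occupy the puncta.

The light could instead be mCherry leaking into the far-red channel, or secondary antibody sticking to dense material. Sequential acquisition and clean single-colour and secondary-only controls dispose of both. Mitochondria above or below the nucleus could contribute stray signal, but confocal sectioning limits this, and they have no reason to line up repeatedly with mCherry puncta.

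Antibody identity is the more serious question. A polyclonal could stain mitochondria correctly while also recognising the concentrated fusion protein, which diffuse mCherry alone would not reveal. In that case, however, the nuclear signal would survive p32 depletion as long as the puncta did. Here it disappears while the puncta remain. Two separate siRNAs make a shared off-target effect unlikely, and a cross-reacting protein that depends on p32 for its recruitment would require an additional coincidence that nothing suggests.

Location is the remaining link, since knockdown would also remove any p32 that had moved during preparation. The protein would have to escape the mitochondria, enter the nucleus and bind the puncta despite crosslinking before detergent exposure. That is conceivable, but the fixation is conventional and the mitochondrial pattern is preserved, so there is no particular reason to suspect it. Unequal extraction or antibody access could alter the exact ratio, which makes fourfold a description of staining and not a calibrated concentration. The proposed statement does not depend on that calibration.

Finally, overexpression or the tag could be responsible for the puncta. This would matter for a claim about the native transcription factor or direct binding, but the wording concerns only these puncta in these transfected cells.

Given the supposed results across three transfections, the conclusion is well supported and can be signed off as written, with good confidence and no further controls.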